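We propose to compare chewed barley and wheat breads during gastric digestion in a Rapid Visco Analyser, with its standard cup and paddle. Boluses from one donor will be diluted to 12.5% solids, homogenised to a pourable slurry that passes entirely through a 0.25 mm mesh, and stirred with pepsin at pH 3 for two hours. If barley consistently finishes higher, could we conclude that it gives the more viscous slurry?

Review: Chewed bread in a smooth cup made me pause, because a stirrer can transport a cohesive mass without dispersing it, probably for want of anything stationary to break it against. An intact bolus does this, giving readings that poorly represent the digest, and calls for three thin wall baffles that narrow the paddle gap to about 1 mm.

That problem requires a lump, however, and these samples will already have been homogenised and passed through a fine mesh. A consistently higher reading would support your conclusion for slurries prepared this way. Go ahead with the standard cup and paddle.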